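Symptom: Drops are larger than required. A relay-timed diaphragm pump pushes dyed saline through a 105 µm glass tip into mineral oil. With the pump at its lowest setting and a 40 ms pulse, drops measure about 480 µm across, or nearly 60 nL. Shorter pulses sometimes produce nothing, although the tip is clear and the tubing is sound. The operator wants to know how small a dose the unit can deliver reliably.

Likely cause: The pressure is too low. Each pulse starts the motor from rest, and saline stays in the tip until the line exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. A slow pressure rise probably makes that crossing erratic, so only long pulses, with their bigger drops, work every time. This explanation has not been directly confirmed.

Remedy: Turn the pump fully up and cut the pulse to 10 ms. Image several drops against a stage micrometer and obtain their volumes from πd³/6. Remove 1–2 ms and repeat until you get blanks or a sharp increase in spread. Adopt the briefest pulse that still behaved well, then verify it on a new set of drops. Expect roughly half the low-pressure minimum, around 25 nL, although your unit may differ.

If trouble persists: Ease the pressure down if liquid jets from the tip, and recalibrate. Avoid long pulses at full power, which can become unstable by about 25 ms. Consider a flow restrictor only after trying the bare needle.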